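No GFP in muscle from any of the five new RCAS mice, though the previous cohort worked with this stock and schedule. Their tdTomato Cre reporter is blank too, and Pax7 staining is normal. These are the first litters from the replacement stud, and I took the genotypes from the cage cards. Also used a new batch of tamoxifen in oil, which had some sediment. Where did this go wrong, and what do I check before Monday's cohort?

The failure is almost certainly at the Cre step, upstream of the virus. The tdTomato reporter doesn't depend on infection, and normal Pax7 shows the cells are there. Without recombination there is no TVA, so RCAS cannot enter. With all five completely blank, I suspect the stud first and the tamoxifen second, since underdosing usually leaves some red cells with a sensitive reporter.

1. Genotype the five mice, the stud, the dams and Monday's cohort from fresh tissue today. Test for CreER, TVA and the reporter, with known positive, wild-type and water controls. Use a driver-specific assay, because generic Cre primers will also pass the wrong Cre line. If an allele is missing, use only verified carriers and replace the stud if he is responsible.
2. Make fresh tamoxifen regardless, since sediment suggests undissolved drug. Check that the powder is the free base, ideally from a lot that worked. Dissolve it at 20 mg/mL in corn oil, shaking at 37°C in the dark until clear, usually overnight. A usual course is 75 to 100 mg/kg daily for five days, within your approved protocol. Look for crystals before each dose.
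3. Process a known positive muscle alongside the new ones. Both GFP and tdTomato can wash out of unfixed sections or be destroyed by the heat retrieval used for Pax7, so look at PFA-fixed tissue without retrieval, or stain with anti-RFP and anti-GFP.

If the genotypes are right and the control glows, tamoxifen is the likely culprit. Confirm by giving the fresh batch to one or two verified mice, plus one from the old stud if available, and checking tdTomato a few days after the last dose. Most Pax7 cells should be red.

If Monday is the start of tamoxifen, go ahead with verified mice and check one extra animal before giving virus. If Monday is the virus injection and they received the suspect batch, postpone and redose them first.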